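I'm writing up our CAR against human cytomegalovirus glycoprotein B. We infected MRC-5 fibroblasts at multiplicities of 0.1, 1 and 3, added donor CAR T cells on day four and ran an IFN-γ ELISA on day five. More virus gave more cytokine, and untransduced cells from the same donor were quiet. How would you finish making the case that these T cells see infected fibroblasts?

First leave the fibroblasts out. Virions carry glycoprotein B and can stimulate a CAR unaided, so released virus might produce your whole trend.

Give purified virions, at zero and 0.5–8 infectious units per cell, to wells of 50,000 specific-CAR, irrelevant-CAR or untransduced cells. Use anti-CD3/CD28 to check responsiveness, and harvest at 24 hours. Virus-induced IFN-γ from the specific CAR alone means that your original ELISA cannot distinguish cells from particles. Then build the fibroblast claim on separate measurements, by staining intact targets for surface antigen and demonstrating lysis beyond the control T cells.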